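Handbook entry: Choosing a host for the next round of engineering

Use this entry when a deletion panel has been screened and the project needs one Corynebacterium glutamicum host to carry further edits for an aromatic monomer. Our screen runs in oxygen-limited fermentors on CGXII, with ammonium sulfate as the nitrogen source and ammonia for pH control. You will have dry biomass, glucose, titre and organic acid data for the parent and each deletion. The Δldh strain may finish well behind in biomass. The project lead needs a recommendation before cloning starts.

This recipe contains no urea, and its ammonia supply follows acid production. A Δldh strain makes much less acid and so receives less nitrogen. Its growth can be roughly halved in this medium yet approach the parent's with urea. Rejecting it for poor NAD+ regeneration could cost you the best host.

1. Shortlist by titre divided by dry biomass at a common time, because titre alone penalises poor growers. Check absolute titre too, since low biomass inflates the ratio. A strain making almost nothing is unlikely to merit rescue.
2. Run the parent and Δldh in replicate, with and without 5 g/L filter-sterilised urea, keeping the ammonium sulfate. This is the decisive step, because it shows whether the defect depends on the medium. If only one mutant run is possible, include urea.
3. Have acid available, since urea hydrolysis can raise the early pH.
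4. Match agitation, aeration and volume, because a zero oxygen reading does not define supply.
5. Record delivered ammonia, residual ammonium, organic acids and amino acids to see how the vessels differed. Estimate dosed nitrogen in g/L as 14 × (lactate + acetate + 2 × succinate), with acids in mol/L. Test urea even if ammonium looks sufficient, since its CO2 could support NAD+ regeneration through succinate formation.
6. Check that growth and glucose uptake recover while the product advantage persists. Remeasure succinate and acetate, which may exceed the parent's.
7. Compare the candidate and parent in fed-batch on the same corrected medium. Choose the host on titre, yield and volumetric productivity, expecting a smaller lead than the screen suggested.

The evidence is limited to Δldh with one product and background. The mechanism is unproven and the dose is unoptimised. Probe the cause with separate equivalent ammonium and bicarbonate additions, and try several oxygen levels for your product.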